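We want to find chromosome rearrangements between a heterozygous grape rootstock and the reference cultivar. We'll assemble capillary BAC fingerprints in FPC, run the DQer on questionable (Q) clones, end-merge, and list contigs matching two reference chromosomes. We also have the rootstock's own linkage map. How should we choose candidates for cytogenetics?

Your candidates will be built and cleaned using a single signal, and checks that depend on one signal fail together. Yeast workers meet this when clearing, death stains and colony counts all say that a toxin does nothing, although the cells are changing shape. All three ask only about growth or survival.

Your signal is band sharing. A strong false match can enter the initial build, pass the DQer and persist at 1e-60. Even with weak merges excluded, it would look like a translocation, inflating your list.

Rank candidates by the Q fraction left after DQing, and suspect chimerism at around 20% or more. That warning hasn't held in every lab, so check low-Q candidates too. Let the rootstock's linkage map decide, since disagreement with the reference is the very thing you're seeking. Test mapped single-copy markers on several clones from each side. If at least two clones on each side belong to different rootstock linkage groups, split the contig. Send forward those whose sides are tightly linked.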